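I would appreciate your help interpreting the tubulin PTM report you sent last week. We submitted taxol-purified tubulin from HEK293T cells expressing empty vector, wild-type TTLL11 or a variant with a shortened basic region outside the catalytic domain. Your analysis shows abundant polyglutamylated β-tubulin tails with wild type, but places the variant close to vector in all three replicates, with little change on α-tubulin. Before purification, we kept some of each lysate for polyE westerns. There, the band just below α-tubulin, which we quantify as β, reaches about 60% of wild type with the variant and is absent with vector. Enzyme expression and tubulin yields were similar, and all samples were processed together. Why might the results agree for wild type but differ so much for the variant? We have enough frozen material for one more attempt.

My best bet is that your band isn't β-tubulin. In HEK293T cells, TTLL11 also glutamylates an unidentified protein running between α and β, even when microtubule binding is impaired. Wild type modifies both this and β, so the assays appear to agree. Your deletion could weaken binding, leaving only the middle band, which purification would probably remove. That band needs TTLL11, so vector lacks it too.

Alternatively, the variant may modify tubulin that fails to pellet, a small pool that total yields would not reveal. Less likely, it makes chains that our analysis misses, such as very long ones.

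First, blot a little lysate and any leftover purified tubulin with polyE, using a 10% gel (74:1 acrylamide:bis, pH 9, 0.1% Sigma L5750 SDS). Locate α and β with their own antibodies and quantify the middle band separately. If the variant retains only that band, trust the mass spectrometry.

Otherwise, repeat the purification, blotting matched input, clarification pellet, taxol supernatant and microtubule pellet for polyE and β-tubulin. If the signal accompanies microtubules, we should broaden our search. If it separates, immunoprecipitate β-tubulin from that fraction after denaturation and dilution. Recovery indicates excluded tubulin, whereas unbound signal suggests another substrate worth identifying by mass spectrometry.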